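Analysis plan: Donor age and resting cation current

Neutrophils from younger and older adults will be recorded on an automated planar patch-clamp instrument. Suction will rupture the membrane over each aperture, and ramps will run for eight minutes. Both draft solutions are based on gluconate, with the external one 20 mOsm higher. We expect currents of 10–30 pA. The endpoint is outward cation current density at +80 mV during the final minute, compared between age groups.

Only wells containing an anion channel blocker throughout will enter the primary analysis. A planar chip dialyses cells just as a pipette does, which activates volume-regulated anion current despite the hypertonic solution. Because gluconate is permeant, an unblocked age difference could be anionic.

The default blocker will be 100 µM NPPB, provided it spares the cation current in amphotericin-perforated wells. If it does not, the endpoint will be measured in perforated wells. Internal ionic strength will be held near 150 mM with salt, and 100 µM free external zinc will suppress proton current, with divalent totals adjusted for gluconate binding.

The case for blockade in gluconate rests on limited observations, so pilot wells will be followed for all eight minutes and then switched to external chloride. Free divalents will be matched and junction potentials corrected. A rise in outward current will trigger revision of the recipe before donor recordings begin.

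Accepted currents will be divided by capacitance and averaged within each donor, and groups will be compared using donor means.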